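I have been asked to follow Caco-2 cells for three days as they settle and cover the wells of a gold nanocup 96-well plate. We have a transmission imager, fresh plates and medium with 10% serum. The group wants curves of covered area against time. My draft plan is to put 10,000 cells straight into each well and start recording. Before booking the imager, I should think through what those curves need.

The signal comes from cell material very close to the gold, so loosely attached cells barely register. Serum alone leaves attachment weak. I'll coat with 100 µg/mL polyethyleneimine (PEI), which tends to give Caco-2 better attachment and signal than bare gold, poly-L-lysine or collagen IV. That means 50 µL per well, blanks included, for two hours at 37°C, then two sterile water washes because free PEI is toxic. I'll also seed 20,000 cells, since 10,000 gives a sparse signal. Results vary between labs, so I'll check against uncoated wells.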